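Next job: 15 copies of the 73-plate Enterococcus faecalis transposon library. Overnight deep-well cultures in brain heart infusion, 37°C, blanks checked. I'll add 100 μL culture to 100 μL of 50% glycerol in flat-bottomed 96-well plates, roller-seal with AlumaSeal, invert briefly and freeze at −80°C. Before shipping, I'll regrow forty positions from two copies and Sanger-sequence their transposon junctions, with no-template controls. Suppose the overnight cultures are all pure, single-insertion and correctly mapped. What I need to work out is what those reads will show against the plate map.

Each stock well gets a pure culture with one transposon junction, at a final glycerol concentration of 25%. E. faecalis tolerates freezing well under these conditions, and copying and regrowth won't move a stable insertion.

The one step where wells could plausibly mix is the inversion. For that to happen, liquid would have to cross the adhesive between neighbouring wells. Rolled foil bonds around each rim, 200 μL leaves ample headspace in a well holding roughly 350 μL, and a brief inversion puts only millimetres of liquid pressure on the seal. The plates are sealed before freezing, with no heating or prolonged shaking to lift the foil, so seepage is unlikely.

Scale also matters for the reads. Each well receives roughly 10^8 cells of its own mutant, and a second template generally needs to reach roughly 10–20% to show clearly in a Sanger trace. That would take tens of microlitres from a neighbour, or a large growth advantage for a trace contaminant. Neither is expected from properly sealed plates and one regrowth, so the inversion stays in as the mixing step.

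Expected result: all forty positions should give a single clean read running from the transposon end into the mapped flanking sequence, at the listed coordinate and orientation. Positions sampled in both copies should agree, and the no-template controls should give no product. Any occasional weak read just needs repeating. The reads will match the plate map.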